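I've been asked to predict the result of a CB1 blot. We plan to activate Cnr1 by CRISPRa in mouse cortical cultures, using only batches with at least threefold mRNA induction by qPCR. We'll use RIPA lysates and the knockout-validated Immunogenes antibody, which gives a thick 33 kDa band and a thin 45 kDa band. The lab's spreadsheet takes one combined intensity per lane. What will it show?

My first worry would be a dud guide, but the qPCR requirement disposes of that. What bothers me is the single entry standing for two things I can tell apart. If just one moves, the other acts as ballast, and the result looks like a small shift in everything.

Something similar can happen when bacterial growth is measured by heat output. One growth rate folds together maximal speed and apparent nutrient affinity, and an additive can push them in opposite directions while the rate scarcely changes.

I don't need anything to fall here, because a thick, stationary band would be enough. If the thin one carries a quarter of the signal and doubles, the spreadsheet says 1.25. We might then invent a translational block to explain the missing protein.

So I expect that the combined figure may disappoint. With this antibody, the 45 kDa band can increase two- to fivefold while the 33 kDa band sits near control. I couldn't have deduced that from the knockout, which only establishes that they need the gene. Other groups' findings are inconsistent, so I must check. I'll give each band its own column, declare the upper one primary now, and run lysate dilutions to keep both in range. Then I'll report both normalised fold changes and cross-check with the Cayman antibody.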